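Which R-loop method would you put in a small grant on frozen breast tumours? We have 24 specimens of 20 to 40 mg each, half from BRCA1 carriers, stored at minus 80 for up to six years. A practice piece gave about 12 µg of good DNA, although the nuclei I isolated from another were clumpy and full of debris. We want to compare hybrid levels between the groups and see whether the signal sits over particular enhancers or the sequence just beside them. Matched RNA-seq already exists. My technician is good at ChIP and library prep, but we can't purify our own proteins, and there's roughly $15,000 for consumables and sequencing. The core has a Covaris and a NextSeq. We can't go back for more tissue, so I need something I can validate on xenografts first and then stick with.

I'd propose sonication-based, strand-specific S9.6 DRIP-seq. It starts from purified DNA, uses commercial reagents and suits your technician's skills. Resolution is a few hundred bases, enough to distinguish an enhancer from flanks a kilobase away. Restriction-based DRIP is too coarse, and CUT&Tag, though better for scarce material, depends on decent nuclei.

For closer flanks, pilot mung bean nuclease before shearing (5 U per 100 µl, overnight at 37°C, then re-extract). It removes the displaced strand and cuts R-loop junctions while largely sparing hybrids, whereas S1 can shift boundaries. Its performance on frozen tumours is uncertain, so adopt it if it sharpens xenograft peaks without losing them.

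Pulverise the tissue frozen, lyse with SDS and proteinase K, and extract gently without RNase A. Shear to about 250 bp on the Covaris and add synthetic hybrid spike-ins in proportion to DNA, so that global differences survive normalisation. Allow 4 µg for the IP, 4 µg for its RNase H control and 200 ng for input, banking the rest. Use a single-stranded DNA library kit and aim for 30 to 40 million read pairs.

Budget roughly $2,500 for validation, $5,000 for reagents and $7,500 for sequencing, subject to quotes. Check every RNase H control by qPCR, but sequence only about six, plus shallow inputs from all tumours to correct for copy number.

Validate on size-matched frozen xenografts, filtering out mouse reads and titrating down to 2 µg. Require reproducible peaks and at least 80% signal loss with RNase H before committing specimens, with DRIP-qPCR at your enhancers as the fallback for low yields. Balance carriers across batches, and account for expression and subtype, since BRCA1 tumours are often triple-negative.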